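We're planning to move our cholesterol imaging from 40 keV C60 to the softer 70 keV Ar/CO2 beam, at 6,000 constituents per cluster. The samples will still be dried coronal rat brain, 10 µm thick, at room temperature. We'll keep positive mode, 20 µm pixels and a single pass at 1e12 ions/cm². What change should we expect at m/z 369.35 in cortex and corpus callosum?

You are changing the projectile to improve one stage of signal production while holding the number of projectiles constant. But the same collision governs how much material comes off and how much of it is charged. A larger surviving fraction of a smaller harvest can easily mean fewer ions.

Your clusters would carry about 0.3 eV/u, not far above the roughly 0.2 eV/u below which yields fall away. C60 carries about 56 eV/u and may sputter much more, although that explanation hasn't been established. The direction is known from experience with this tissue: expect weaker signal in both regions and a less sharp image. Grey matter may fade enough to be mistaken for cholesterol-depleted tissue.

In other words, C60 gives you more m/z 369 in spite of its extra fragmentation. It isn't dependable everywhere, since it can give the strongest tissue signal at 40 keV yet nearly miss grey matter elsewhere at 20 keV, and nobody knows whether energy is the reason. As you need cortex, make water clusters your first trial, at around 20,000 molecules and 70 keV. Don't borrow a ranking from pure films or negative mode, where water leads. Give spare tissue the same dose with each beam, average about five areas in each of your two regions, and compare counts / (dose × area) before moving the project.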